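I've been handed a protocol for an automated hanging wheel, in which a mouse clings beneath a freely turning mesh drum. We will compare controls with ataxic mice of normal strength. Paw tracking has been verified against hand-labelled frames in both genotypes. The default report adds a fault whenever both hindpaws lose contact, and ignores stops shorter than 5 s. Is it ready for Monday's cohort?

I would normally distrust the tracking, but it has already been checked in both groups.

Detecting an event correctly doesn't tell me whether it is bad, however. Surrendering support probably takes some ability in reserve, so a counter of lost contacts may really be counting signs of competence. Agile controls could accumulate faults while mutants cling on with clean records.

On a stationary inverted grid, hindlimb releases can indicate better function, and ataxic mice instead stay attached and make pauses averaging under 3 s. A turning drum may differ, but I suspect that both defaults are wrong for us.

Before running the cohort, I'll export releases separately from falls and missed grasps, and try a 1 s stop threshold on coded pilot videos. I'll express both measures per time spent hanging and compare them with beam missteps within each genotype. Releases will go back among the faults only if they accompany poor beam performance or early falls.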